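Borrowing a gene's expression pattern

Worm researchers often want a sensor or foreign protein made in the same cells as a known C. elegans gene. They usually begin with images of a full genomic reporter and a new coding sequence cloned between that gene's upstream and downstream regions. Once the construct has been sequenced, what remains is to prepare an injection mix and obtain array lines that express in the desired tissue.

Replacing the gene also removes its introns, which may control where it is expressed. The glb-12 flanks, for instance, drive somatic gonad expression only in the presence of the native introns, and synthetic introns cannot replace them. To restore them without recloning, amplify them as short PCR products, purify them, and co-inject each at 2–6 ng/µL with the linear construct. For an untested gene, start with all its introns. Support for this approach comes from one gene, so compare the target tissue in lines made with and without the fragments.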